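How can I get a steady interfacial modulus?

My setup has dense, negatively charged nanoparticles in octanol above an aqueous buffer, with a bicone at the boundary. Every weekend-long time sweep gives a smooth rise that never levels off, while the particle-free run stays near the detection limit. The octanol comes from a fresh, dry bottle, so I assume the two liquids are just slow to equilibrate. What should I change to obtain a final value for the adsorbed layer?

Best answer: Most people would first presaturate the liquids with each other, then credit any remaining rise to adsorption. That reasoning fails here because dissolved water may itself destabilize the particles. Presaturation stops water transfer but lets aggregation begin immediately. The aggregates sink onto the interface, and a bicone cannot tell them from attached particles. The rise can persist or worsen even while the usually negative interface repels your particles.

Start by finding out what water does to the dispersion. Prepare it in dry, partly wet and saturated octanol, plus dry octanol over buffer. Leave all four for a whole run, recording haze and supernatant concentration at intervals. Copy the cell's material and oil depth, as settling may not show in plastic tubes. Calculating a single particle's Stokes velocity is no substitute, since aggregates fall far faster.

Next, size the deposit. The number of monolayers is N ≈ ΔcH/(0.6ρd), with Δc the mass concentration lost, H the oil depth, ρ the particle density and d the diameter, all in consistent units. Even modest losses can mean tens of layers.

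If wetter oil settles faster, use dried oil and interpret only the period before appreciable deposition. You may never get a final film value, and amplitude sweeps on the later sediment cannot supply one.

Then test adsorption separately by pendant drop at several pH values, with a particle-free blank and ideally a positively charged control. Lower tension supports adsorption provided impurities are ruled out. Equal tension cannot exclude a sparse population.

Finally, read the results together. No plateau, haze and unchanged tension should be reported as probable sedimentation with no evidence of spontaneous adsorption.

Support for this explanation is indirect and limited to one silica/octanol system. The effect of presaturation on the modulus is inferred from settling, so rely on your own standing samples.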